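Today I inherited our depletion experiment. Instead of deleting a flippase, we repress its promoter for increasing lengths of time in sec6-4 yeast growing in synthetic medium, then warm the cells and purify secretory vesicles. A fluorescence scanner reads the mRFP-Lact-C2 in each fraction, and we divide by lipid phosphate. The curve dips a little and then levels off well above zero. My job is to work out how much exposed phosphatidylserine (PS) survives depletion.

The natural first move is to set untreated cells to 100% and call the plateau surviving PS. But vesicles carry some probe signal without any PS, whichever instrument reads them. With synthetic medium, that floor might be two-thirds of my starting value, so the plateau could mean almost nothing is left. The estimate is shaky enough that I must find my own floor.

I will rerun the series beside sec6-4 cho1Δ cells, which lack PS, with the same probe, repressor treatment and scanner settings. Every culture gets the same medium plus 1 mM ethanolamine. A value borrowed from rich medium would probably undercorrect.

At each time, I will take fluorescence per phospholipid around the Pma1-containing vesicle peak and plot (depleted − cho1Δ) / (untreated − cho1Δ). I am assuming equal background and linearity, both unverified.

Independent preparations will supply error bars and tests against both controls. If the controls separate and my plateau matches cho1Δ, I will write "no detectable exposed PS". Then I will check total vesicle PS for a supply problem.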